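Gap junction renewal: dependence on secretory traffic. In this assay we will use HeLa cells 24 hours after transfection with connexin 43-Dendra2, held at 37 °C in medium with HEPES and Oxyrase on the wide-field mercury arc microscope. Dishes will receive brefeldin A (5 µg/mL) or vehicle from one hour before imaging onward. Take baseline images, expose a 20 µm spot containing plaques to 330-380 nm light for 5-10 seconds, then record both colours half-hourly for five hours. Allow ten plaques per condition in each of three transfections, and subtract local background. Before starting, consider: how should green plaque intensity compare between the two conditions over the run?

The near-UV exposure turns much of the Dendra2 in the spot red, so green plaque intensity will drop sharply in both conditions. It can then rise as unconverted connexin from elsewhere in the cell reaches the surface and joins the plaque edges. Brefeldin A blocks ER-to-Golgi traffic within minutes, and the hour of pretreatment lets much of the cargo already beyond the block clear.

Could converted molecules turn green again and imitate delivery? Conversion cleaves the peptide backbone at the chromophore and extends its conjugation, a covalent change that does not reverse in cells. Red protein therefore cannot supply the returning green signal.

Connexin 43 plaques turn over with a half-life of roughly one to five hours, so the run is long enough to see substantial renewal. Subtract each plaque's immediate post-conversion green value, normalise to its baseline green intensity, and compare conditions using the three transfection means.

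With vehicle, green intensity should climb progressively, appearing at the plaque margins within about an hour and widening around a shrinking red centre. With brefeldin A, expect at most a small early rise from channels already past the Golgi or in the plasma membrane, followed by a low plateau or decline. Green intensity should end clearly higher with vehicle, showing that plaque renewal depends on secretory traffic.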